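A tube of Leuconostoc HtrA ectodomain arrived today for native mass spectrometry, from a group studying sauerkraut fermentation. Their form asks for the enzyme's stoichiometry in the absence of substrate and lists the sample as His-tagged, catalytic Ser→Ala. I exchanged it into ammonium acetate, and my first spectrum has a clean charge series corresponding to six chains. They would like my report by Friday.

I can report six chains only for this variant. Losing the catalytic serine can make a normally monomeric HtrA assemble, though nobody knows how commonly. Clearing out bound peptides would still leave the mutation untested.

I will request the same construct with its serine restored, check that it is intact and digests casein, and spray both at equal concentrations with identical gentle settings. Gel filtration will provide a solution cross-check. The substrate-free wild type decides the stoichiometry, even if it proves monomeric. Until it arrives, my report stays provisional.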